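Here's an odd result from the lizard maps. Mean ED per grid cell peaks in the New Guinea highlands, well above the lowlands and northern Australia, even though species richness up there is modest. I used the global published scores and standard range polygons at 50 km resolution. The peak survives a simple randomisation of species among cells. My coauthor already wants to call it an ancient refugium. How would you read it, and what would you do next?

I wouldn't call it a refugium yet. The highlands are geologically young, and my first suspicion is inflated scores for unsequenced species, imputed from relatives or placed by taxonomy. Your randomisation wouldn't detect that. Genus or family means tend to run high, but other methods can run low, and the bias may not hold for your lizards.

To check, list the species behind the peak cells and how each was scored, then remap using only sequenced species, and again with median ED recalculated across complete dated squamate trees. Next, use cell medians and drop the top few scorers, since one or two can dominate a modest fauna. Also clip ranges by elevation, because 50 km cells mix lowland and montane species. Northern Australia's large, well-sampled radiations will pull its mean down too.

If the peak persists, use a New Guinea null that preserves richness and range size, and run CANAPE across multiple trees to separate old from young endemism. Significant palaeoendemism would support a refuge for old lineages, though they may have moved upslope recently.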